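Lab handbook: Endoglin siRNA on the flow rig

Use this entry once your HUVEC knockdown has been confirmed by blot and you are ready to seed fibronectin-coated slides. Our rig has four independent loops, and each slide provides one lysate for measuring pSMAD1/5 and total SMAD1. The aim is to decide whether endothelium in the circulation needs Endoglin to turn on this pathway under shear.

1. **Do not starve the main slides.** Use M199 with 20% fetal calf serum, growth supplement and heparin for growth, flow and static controls. Standard low-serum medium makes BMP9/10 scarce and inflates Endoglin's importance.
2. **Seed for both 30-minute and 24-hour endpoints.** In this medium, knockdown typically looks normal early and elevates pSMAD1/5 late, which a short run would miss.
3. Set loops to 1 or 30 dyn/cm². To protect monolayers, precede long high-shear runs with 2.5 for an hour, then 5, 10 and 20 for half an hour apiece.
4. Give spare slides four hours without serum or supplement, then 30 minutes of flow in 0.2% serum. This reveals the blunting specific to ligand-poor conditions.
5. Pretreat medium for duplicate long runs with 50 ng/mL ALK1-Fc for 30 minutes. Loss of the elevation shows that it depends on ligand.
6. Judge knockdowns against controls treated identically, and record "required" only if induction is impaired in full medium, since blood is ligand-rich. Label conclusions as culture findings, because confirmation in vessels is lacking.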